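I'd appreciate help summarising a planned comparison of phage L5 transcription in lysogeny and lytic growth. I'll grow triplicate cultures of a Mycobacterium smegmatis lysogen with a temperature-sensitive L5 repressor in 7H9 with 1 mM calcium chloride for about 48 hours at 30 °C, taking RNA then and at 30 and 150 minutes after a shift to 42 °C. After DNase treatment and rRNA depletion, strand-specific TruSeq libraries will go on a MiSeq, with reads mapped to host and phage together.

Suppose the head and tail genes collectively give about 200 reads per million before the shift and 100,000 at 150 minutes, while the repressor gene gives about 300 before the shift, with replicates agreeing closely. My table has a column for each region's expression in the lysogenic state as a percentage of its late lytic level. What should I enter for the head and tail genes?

The arithmetic gives 200 divided by 100,000, or 0.2%, and the natural reading is that a repressed prophage transcribes its head and tail genes at one five-hundredth of the late lytic level.

That reading requires the reads to come from cells that are actually in the lysogenic state. However, lysogenic cultures ordinarily contain a few cells that have induced spontaneously, and a temperature-sensitive repressor may make this more frequent even at 30 °C. Those cells transcribe the structural genes at full lytic strength, and their RNA is pooled with everyone else's.

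It would take very few to explain your number. If a cell in late lytic growth devotes about 100,000 reads per million to these genes, then roughly one such cell in 500, assuming similar RNA content, supplies all 200 reads per million with the rest completely silent. That is a plausible frequency for spontaneous induction. Close agreement among replicates doesn't help, since each culture would have a similar induced fraction.

The repressor's 300 reads per million are a different matter. Rare induced cells could supply those only by expressing this one gene more strongly than all the head and tail genes combined, so that signal is reasonably assigned to stable lysogens.

Free phage in the pre-shift supernatant would confirm that induction is occurring, and a pre-shift coverage profile resembling a scaled-down lytic one would support it as the source. Separating rare bright cells from uniform weak leakage would take a single-cell measurement, such as RNA FISH or a late-gene reporter.

For the head and tail genes, enter "not determined (at most about 0.2%)", with a footnote that the uninduced culture gave 0.2%, probably largely or wholly from spontaneously induced cells. If you want to enter 0.2% itself, rename the column "uninduced culture as a percentage of late lytic level".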